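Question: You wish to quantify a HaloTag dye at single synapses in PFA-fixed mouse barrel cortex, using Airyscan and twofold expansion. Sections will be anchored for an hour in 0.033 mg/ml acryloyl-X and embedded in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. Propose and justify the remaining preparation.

Model answer: The substance being measured is linked to its support through an intermediate. Cutting or unfolding such an intermediate can let the substance wash away, however strong the bond between the two. Here the intermediate is the tagged protein, so conventional softening with protease or hot SDS could make synapses seem to hold less of it than they do.

I would therefore leave the tissue unsoftened, trim the gel, and give it three 1-hour washes in pure water. It is a known property of this formulation that intact sections stop at about twofold, so there is no need to restrain swelling with PBS.

Because experience with water differs between laboratories, I would process one section first. I would continue only if it showed no cracks or distortion, roughly doubled landmark distances, and similar background-subtracted fluorescence summed over matched regions.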